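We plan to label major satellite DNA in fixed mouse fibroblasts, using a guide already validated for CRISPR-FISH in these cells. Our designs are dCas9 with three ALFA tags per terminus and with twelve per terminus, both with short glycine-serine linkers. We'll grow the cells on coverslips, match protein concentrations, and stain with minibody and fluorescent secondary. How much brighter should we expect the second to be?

Access to compact satellite chromatin would be most people's worry, but your validated guide shows that it can be reached.

What I'd question is any forecast made by counting binding sites. Signal depends both on how much detector each probe collects and on how much probe reaches its target. Adding sites can raise the first while lowering the second, so a steady gain can turn into a loss.

Counting your ALFA tags predicts a fourfold improvement. On an abundant plant centromere repeat, however, twelve per terminus gives weakened labelling and extra background, possibly because the arrays impair dCas9. I suspect that your cells will behave similarly, though that is unestablished. Your two designs would then straddle the useful one, and you might conclude that adding tags achieves little.

Include a protein with six tags per terminus. In plant nuclei stained your way, brightness is nearly proportional to copy number from three to twelve in total, so twice the signal of your smaller design is a reasonable provisional expectation. Allow nothing for the linkers, which add no measurable signal there.

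To settle it, use Atto550-labelled tracrRNA and a green secondary, and measure 25 to 50 nuclei per protein. Divide green by red focus intensity after subtracting nuclear background from each. Inspect absolute brightness and background too, since the ratio can flatter a protein that binds poorly, and adopt six plus six if it leads there.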